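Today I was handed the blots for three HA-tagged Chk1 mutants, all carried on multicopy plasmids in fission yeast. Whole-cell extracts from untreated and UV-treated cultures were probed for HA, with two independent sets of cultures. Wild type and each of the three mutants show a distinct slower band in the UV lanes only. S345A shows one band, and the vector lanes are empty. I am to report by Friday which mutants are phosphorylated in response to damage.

My first thought is whether these blots are enough. With multicopy expression, a smaller proportion of Chk1 moves into the upper band, and a mutation can make that band too faint to see. A mutant with no shift would therefore be unresolved, however good wild type looked. I would have to immunoprecipitate it from about 10 mg of extract and blot for phospho-S345 and the tag before calling it negative.

But all three mutants have a distinct induced band. The weakness of this assay is that it misses phosphorylation, and I have no apparent negative among them to chase. The only single-band construct is S345A, which is the control meant to behave that way. I can score the extracts directly.

1. I will match the lanes to the sample sheet and use the empty-vector lanes to confirm that the bands belong to tagged Chk1.
2. I will compare each irradiated lane with its own untreated partner, since the question is whether damage induces the slower form.
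3. I will record that wild type shifts and S345A does not, which supports reading the upper band as the usual phosphorylated form.
4. I will go through both culture sets and file the uncropped images with the calls.
5. I will enter "yes" for each mutant and give the evidence as a UV-induced mobility shift in whole-cell extract.

I should keep the wording within what was measured. A shift does not directly identify the modified residue, and a yes does not mean that the level equals wild type. Nor does it show that the checkpoint works, so I will compare the calls with UV survival or checkpoint delay when those data are available. The calls apply to the plasmid strains, as integrated alleles may behave differently.

No further blot is needed for Friday's report.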